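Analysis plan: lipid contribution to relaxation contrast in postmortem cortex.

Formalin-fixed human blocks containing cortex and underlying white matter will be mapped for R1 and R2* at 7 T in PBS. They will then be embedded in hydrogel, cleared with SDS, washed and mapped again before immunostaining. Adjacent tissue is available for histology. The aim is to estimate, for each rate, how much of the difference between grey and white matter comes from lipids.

Post-clearing maps arise from two simultaneous changes: SDS removes lipid, and the block swells to as much as three times its volume. The added water dilutes whatever remains, so crediting all lost contrast to lipids probably overstates their share. Washing in PBS does not undo the swelling. We will therefore add a scan in 47.5% 2,2′-thiodiethanol (TDE), which returns tissue to about its original size and can bring some contrast back.

1. We will acquire the baseline and post-washout maps in PBS, including a vial of the medium in every session.
2. Before staining, we will equilibrate each block in TDE until its volume and rates stabilize, then scan it.
3. We will measure grey and white matter volumes at every stage and confirm that both are near baseline in TDE.
4. For each rate, we will calculate C = R(white) − R(grey) and the fraction lost, 1 − C(after)/C(baseline). The buffer-matched PBS result and the volume-matched TDE result will be reported together.
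5. As an unvalidated check, we will multiply each tissue's excess rate over the medium by its volume relative to baseline, then recalculate C. Agreement between corrected PBS and TDE contrasts will support dilution, while disagreement will suggest solvent effects or a poor model.
6. We will inspect the vial and echo decay curves, because TDE alters relaxation and contributes proton signal.
7. We will examine adjacent tissue for iron loss, which especially affects R2*, and for residual lipid, since white matter clears slowest.

Neither result will be described as a pure lipid fraction. Evidence for recovery in TDE is thin and does not separate shrinkage from solvent effects, so we will measure its size for each rate in our own blocks.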